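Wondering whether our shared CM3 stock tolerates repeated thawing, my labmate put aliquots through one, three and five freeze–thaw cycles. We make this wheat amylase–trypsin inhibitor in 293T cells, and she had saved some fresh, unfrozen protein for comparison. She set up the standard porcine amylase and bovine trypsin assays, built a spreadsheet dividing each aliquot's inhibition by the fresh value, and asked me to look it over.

Her spreadsheet may end up dividing by zero. Even undamaged human-cell CM3 can fail to inhibit either enzyme, just as 0.19, CM1 and CM3 from Pichia can. I recommended α-glucosidase, the target with the strongest backing for our material. That backing is still modest, so she should titrate the unfrozen protein first, using matched buffer, acarbose as a positive control and a mock purification as a negative one. If inhibition climbs with dose, she can titrate the remaining aliquots and calculate surviving activity as 100 × IC50(unfrozen) / IC50(thawed).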